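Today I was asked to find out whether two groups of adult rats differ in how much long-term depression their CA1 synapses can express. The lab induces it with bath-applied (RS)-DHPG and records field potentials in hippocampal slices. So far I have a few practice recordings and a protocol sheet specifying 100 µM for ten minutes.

This is a question about capacity, so the concentration on that sheet has to change. It produces roughly half the available depression, because the EC50 is around 120 µM in dorsal slices and 70 µM in ventral ones. A group that was merely more sensitive would appear to have more capacity.

If I can afford only one concentration, I'll use 1 mM. Preferably, I'll run vehicle, 10, 30, 100, 300 and 1,000 µM in separate slices, plus 3 mM for dorsal tissue, matching slice origin and cutting method.

My readout will be the percentage fall in the gradient of field EPSP slope against fibre volley amplitude, 40 minutes after washout. I'll fit depression = maximum × C^h / (EC50^h + C^h) against concentration C, leaving h free, and compare maxima and EC50 values with separate extra sum-of-squares F tests.

Those EC50 estimates rest on little evidence, so I'll claim a maximum only when my two highest concentrations agree and the plateau is well constrained. Since millimolar selectivity is unproven, I also need stable volleys and blockade by combined mGlu1 and mGlu5 antagonists.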